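How much of a detector's reading belongs to the thing you meant to measure?

In calcium imaging through a mouse's skull, blood absorbs some of the light. Running can brighten the image regardless of calcium, possibly because vessels constrict, and the change resembles neural activity. Mice carrying a calcium-insensitive label expose it.

In frozen leaves, light from photosystem II extends into the band assigned to photosystem I, exaggerating energy transfer between them. Scanning detection wavelengths locates the least contaminated setting. In each case, a second constituent affects the channel, and is revealed by changing the measurement.

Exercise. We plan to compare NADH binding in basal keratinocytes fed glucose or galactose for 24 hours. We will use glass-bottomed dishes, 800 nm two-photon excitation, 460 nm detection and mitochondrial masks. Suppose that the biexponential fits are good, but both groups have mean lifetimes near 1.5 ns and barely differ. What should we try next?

Solution. NADH corresponds to the calcium indicator or photosystem I, and keratin is the second constituent. Unlike blood, it adds light. It overlaps the masked mitochondria, and its 1.5 ns decay is fitted as bound NADH. It could therefore bury a real response and suggest that the sugar makes no difference.

As with leaves, scan, but here vary the excitation, because keratin interference increases abruptly from about 780 nm. Measure keratinocytes and fibroblasts from 725 to 810 nm, looking for a lifetime rise confined to the keratinocytes. Repeat the experiment below that rise, within 720–750 nm, and compare amplitude-weighted lifetimes. Some keratin signal may remain, so immunoblot both groups for keratin before attributing any amplitude change to NADH binding.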